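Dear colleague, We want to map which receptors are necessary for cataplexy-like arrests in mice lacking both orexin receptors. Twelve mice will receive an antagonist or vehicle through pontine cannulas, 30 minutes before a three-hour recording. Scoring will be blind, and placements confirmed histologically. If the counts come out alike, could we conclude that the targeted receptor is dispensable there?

Reply: That inference rests on a comparison between two heavily manipulated conditions. When the shared manipulation already drives the response towards its limit, the two will agree whether or not the treatment works. In cells with poor protein quality control, for instance, a normal protein can kill as readily as its disease variant, so their ratio suggests that nothing is toxic.

Your vehicle infusion is the equivalent of that normal protein. If it silences arrests, blocking even an essential receptor adds nothing visible, and you would wrongly strike it from your map.

Although the evidence is limited and the cause unsettled, pontine cannulation plus vehicle can reduce arrests about twentyfold, to under one per session. Intraperitoneal saline leaves them near baseline. Expect half or more of your control recordings to be empty, which permits detection of a large rise but makes equal counts uninformative. Record before surgery and report that rate beside the vehicle rate. Before testing necessity, pilot longer recovery or remote infusion to see whether either restores enough arrests.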